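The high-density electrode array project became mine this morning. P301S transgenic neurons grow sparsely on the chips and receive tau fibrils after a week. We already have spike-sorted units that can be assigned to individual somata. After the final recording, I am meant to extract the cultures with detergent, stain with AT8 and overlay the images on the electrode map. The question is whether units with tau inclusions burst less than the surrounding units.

Those surrounding units may carry seed-induced pathology that extraction would erase, so I must compare their bursting with unseeded P301S chips before calling them unaffected. Labs report differing results, which means checking our own cultures first.

I will fix spare seeded and unseeded cultures without detergent, then permeabilise and stain. If AT8 tells them apart, the chips stay unextracted, and diffuse or punctate staining above baseline gets its own early-pathology class. If both stain strongly, I will drop that class and identify inclusions by MC1, pFTAA or extraction.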